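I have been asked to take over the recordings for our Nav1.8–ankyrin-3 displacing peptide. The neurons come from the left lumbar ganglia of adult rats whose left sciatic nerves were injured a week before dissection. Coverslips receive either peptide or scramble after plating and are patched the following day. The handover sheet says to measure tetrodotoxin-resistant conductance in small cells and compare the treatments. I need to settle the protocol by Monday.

My first question is what state these cells are in. With cultures from uninjured animals, I would add 8-Br-cAMP after peptide pretreatment and just before patching, because resting neurons show little response to losing the ankyrin interaction. But these ganglia are on the same side as the nerve injury. Injured neurons can respond without added stimulation, so I will follow the sheet as written.

I will allow 24 hours of peptide exposure, choose cells under 30 µm, and record in sodium-isolating solutions with 500 nM tetrodotoxin. I will alternate peptide and scramble coverslips each day. From a holding potential of −70 mV, I will step from −60 to +60 mV and calculate Gmax as peak current density over (Vtest − Vrev).

My main practical concern is voltage error, which can be larger in adult neurons. I will compensate series resistance by 60–80% and fix exclusion criteria beforehand. Evidence on the effect size after injury is sparse, so I will estimate variability from our own cells and report the treatment difference with a culture-adjusted confidence interval.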